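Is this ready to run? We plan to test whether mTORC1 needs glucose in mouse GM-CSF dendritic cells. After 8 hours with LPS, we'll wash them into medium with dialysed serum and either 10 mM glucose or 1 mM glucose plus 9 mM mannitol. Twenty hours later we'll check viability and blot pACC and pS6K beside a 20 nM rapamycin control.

Stray glucose from serum is the usual objection, but yours is dialysed. I paused longer over your putting something in place of what you remove, since a replacement that keeps the outcome going makes the original look unnecessary. A nuclear import signal added to a protein can hide a deleted motif's role in binding, possibly by doing that job too.

For such masking, the replacement has to support the function. Galactose does: these cells respire more in it, leaving the energy sensor AMPK off and mTORC1 on. Mannitol, however, is no fuel for them and only balances osmolarity. Your test arm is therefore plain low glucose, which is what the question requires. Run it as written, and read higher pACC with lower pS6K in viable cells as a response to glucose shortage.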